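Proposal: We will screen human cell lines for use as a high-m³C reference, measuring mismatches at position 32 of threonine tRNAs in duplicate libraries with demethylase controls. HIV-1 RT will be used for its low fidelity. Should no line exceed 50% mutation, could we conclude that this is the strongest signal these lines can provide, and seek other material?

Review: The proposed ceiling depends on a detector presumed best because of a different property. Frequent errors on normal bases need not mean frequent, completed miscopying of a modified base, and a detector's shortfall is easily blamed on the sample. If HIV-1 RT stops on modified molecules, unmodified ones will be overrepresented among complete reads, and you could reject perfectly good lines.

General fidelity does not give the right order at m³C. The M-MuLV derivative ProtoScript II stops there less than HIV-1 RT and mutates slightly more, even edging out the m¹A specialist RT-1306. The reason is unknown, and the evidence covers one sequence context with unoptimised HIV buffers.

Please screen with ProtoScript II before discarding any line. Specify its supplied buffer, 1 mM dNTPs and 10 mM DTT, with one hour at 42 °C and 16 hours at 35 °C.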